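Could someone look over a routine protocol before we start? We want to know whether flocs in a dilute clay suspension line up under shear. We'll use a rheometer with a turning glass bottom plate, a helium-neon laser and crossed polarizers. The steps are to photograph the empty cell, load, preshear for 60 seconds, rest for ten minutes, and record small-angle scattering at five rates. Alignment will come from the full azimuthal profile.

Your control is a snapshot of an optical path that won't stay the same. Once a window moves, the beam meets surfaces that the control never examined, and their scattering arrives at the camera mixed with the sample's.

In your setup that window is the bottom plate. Fixtures of this kind can give narrow streaks along the vorticity axis, perpendicular to flow, at some rotations only, and crossing the polarizers is no guarantee against them. Your profile would count them as aligned flocs even if the clay were randomly oriented. The evidence is limited to one instrument used for cellulose nanocrystals, so treat this as something to check on yours.

Change the first step before you run. Photograph the empty cell at several bottom-plate rotations, with exactly the beam position, polarizers, exposure and gain intended for the clay. If any image has streaks, clean the optics and repeat the series. Mask those that persist before calculating the profile, taking sector widths from the blanks, holding them fixed at all five rates, and treating the excluded pixels as missing.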